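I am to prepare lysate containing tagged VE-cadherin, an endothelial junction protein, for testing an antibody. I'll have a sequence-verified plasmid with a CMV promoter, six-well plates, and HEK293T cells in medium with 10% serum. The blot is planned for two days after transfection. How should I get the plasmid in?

Any method will put foreign DNA into living cells, and cells that detect an intruder can cut back the very output I want. That probably explains why primary endothelial cells express lipofected plasmids so poorly, and why temporarily inhibiting the kinases TBK1 and IKKε with MRT67307 helps them. But the problem requires a host that responds to DNA strongly enough to suppress the transgene.

Only my protein is endothelial. The host is HEK293T, which has very weak cGAS–STING DNA sensing and is a standard choice because ordinary transfection gives abundant protein.

I'll use ordinary lipofection, with no inhibitor. I'll seed for about 80% confluence, add roughly 2.5 µg of plasmid per well with the maker's recommended amount of lipid, and lyse at 48 hours. An empty-vector lysate will go in the next lane.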